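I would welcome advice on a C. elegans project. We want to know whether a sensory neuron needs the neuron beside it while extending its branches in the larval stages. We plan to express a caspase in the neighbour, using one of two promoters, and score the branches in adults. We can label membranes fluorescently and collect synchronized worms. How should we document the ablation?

Most people would confirm that the neighbour is missing in adults, but that can overstate its removal during branching. In pupal fly T4 neurons, signal outlasts hid onset by days. Worm timing may be quite different, so measure it. Label the neighbour independently of the killing promoter, image during branching, normalize to an unaffected reference signal, and compare with same-stage controls. Choose the promoter leaving the least while nearby tissue stays intact. If much of the neighbour remains throughout, call the ablation partial and infer nothing from normal branches.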